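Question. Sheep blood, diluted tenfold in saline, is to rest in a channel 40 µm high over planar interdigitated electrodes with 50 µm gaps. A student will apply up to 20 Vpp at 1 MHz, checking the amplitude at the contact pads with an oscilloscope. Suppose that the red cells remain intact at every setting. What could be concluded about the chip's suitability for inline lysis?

Model answer. A faulty lead is the obvious suspect, but the measurement at the pads shows that the voltage arrives.

More important, the targets are free to move within an uneven exposure. When the exposure itself steers them to where it is mildest, survival says little about its strength elsewhere. Here negative dielectrophoresis pushes cells from the intense field at electrode edges to the weak field over electrode centres. Rejecting the chip would therefore be unjustified: resting cells survive voltages that completely lyse cells carried across successive edges.

Suitability must be tested under continuous flow. Pump at 1–2 mm/s, verify that cells exit unpowered, and apply 20 Vpp for several transit times, keeping the outlet well below 50 °C. Score complete lysis when cells enter the inlet but neither reach the outlet nor collect inside. Lower the voltage in 1 V steps until survivors appear, and repeat at several speeds, since faster flow needs more voltage.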